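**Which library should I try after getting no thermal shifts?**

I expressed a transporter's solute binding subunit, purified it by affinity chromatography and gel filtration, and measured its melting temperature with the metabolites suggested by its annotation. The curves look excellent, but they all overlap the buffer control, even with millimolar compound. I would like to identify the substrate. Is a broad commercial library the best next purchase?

**Best answer**

Binding proteins can carry a host metabolite all the way through purification, and such a preparation may show no shift with its true ligand. After exhaustive dialysis, the same pairing can shift by around 10 °C. Your substrate may therefore be on the plate you already own.

Dialyse against about four successive changes of buffer, stirring vigorously. One round can fail because empty protein recaptures the released molecules before they leave the bag. Then rerun your original panel with 20–40 µM protein and 1–2 mM compound.

Equilibrium theory says that a large excess of ligand should stabilise even occupied protein, but don't skip dialysis on that argument. The recovery of binding is observed, although carryover is the inferred explanation and its frequency is unknown. Running treated and untreated samples together will show whether it helps yours.

If the plate stays flat, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, check for a cooperative melt and retest. Buy the broader library only if the whole predicted class still gives nothing.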